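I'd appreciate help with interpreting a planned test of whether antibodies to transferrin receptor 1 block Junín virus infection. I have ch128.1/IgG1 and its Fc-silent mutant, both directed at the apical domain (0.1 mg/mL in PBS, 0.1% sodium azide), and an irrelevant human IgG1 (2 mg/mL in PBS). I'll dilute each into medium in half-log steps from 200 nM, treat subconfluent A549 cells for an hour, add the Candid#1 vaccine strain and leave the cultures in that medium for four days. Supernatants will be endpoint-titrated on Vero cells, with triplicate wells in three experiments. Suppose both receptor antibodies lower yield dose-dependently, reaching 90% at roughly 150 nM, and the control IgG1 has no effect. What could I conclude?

The first thing to work out is what goes into the wells along with each antibody. For an IgG of about 150 kDa, 200 nM is 30 µg/mL. Your receptor antibodies are at 100 µg/mL, so the top dose is 30% stock by volume and carries 0.03% sodium azide, about 4.6 mM. At 150 nM, there is still about 3.5 mM. The control needs only 1.5% stock at the top dose and brings no azide.

Azide inhibits cytochrome c oxidase, and several millimolar for four days is enough to impair respiration and slow the growth of subconfluent cells. A549 cells may survive on glycolysis and remain attached, yet produce much less virus. Over several rounds of replication, even a moderate loss per round could add up to tenfold. Replacing nearly a third of the medium with PBS adds a smaller nutritional handicap. Both effects track antibody dose, apply equally to the Fc-silent version and are essentially absent from your control, so they could produce the whole pattern.

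Real blockade is plausible, since Junín virus uses the receptor's apical domain. However, 150 nM is well above the concentration at which a high-affinity antibody would normally occupy most receptors, and it is just where azide becomes troublesome. Prolonged receptor engagement could also disturb iron uptake and growth, although that is a lesser concern here.

You could conclude only that these two preparations reduce yield. You could not yet attribute that to receptor blockade, call it Fc-independent or quote 150 nM as the antibody's potency. Buffer-exchange both antibodies into azide-free PBS, remeasure their concentrations and equalise the PBS volume across wells. Include control IgG with matched azide, and measure cell number and ATP in uninfected cultures on day four. Inhibition that persists without azide in healthy cells, ideally also in a single-round entry assay, would support your hypothesis.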